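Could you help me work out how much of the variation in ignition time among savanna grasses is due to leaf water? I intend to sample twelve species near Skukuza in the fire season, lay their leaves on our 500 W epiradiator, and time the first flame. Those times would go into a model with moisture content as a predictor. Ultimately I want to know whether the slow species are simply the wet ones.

An ignition time can reveal an effect of water only if there is a measurable wait before the flame. Grass leaves laid on the bare disc of a 500 W epiradiator flame instantly, which would leave your model with no delay to explain. The likely reason is overly strong heating, though contact with the silica may itself be the trigger. Supporting the leaves above the disc gives usable delays for both fresh and dried South African grasses.

1. Split each plant's leaves into two lots. Seal one and test it within 48 hours. Weigh the other, dry it at 70 °C for at least 48 hours, and reweigh it. Moisture content on a dry basis is the mass lost divided by the dry mass.
2. Mount 2-mm wire mesh 1 cm above the disc. Confirm with a thermocouple that the empty mesh is at 370–400 °C, and set a vertical airflow of 0.1 m/s.
3. Cut the leaves into 2-cm segments and make up 0.2 g samples. Smaller ones may not ignite.
4. Ahead of the main runs, film about five samples each of your driest and wettest material, on both disc and mesh. Direct contact is acceptable only if its delays are repeatable and clearly longer than placement takes. Flaming on touch means that everything goes on the mesh.
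5. Film each run at 25 frames per second, and multiply the frames between placement and first flame by 0.04 seconds. Expect about one to four seconds.
6. Subtract each plant's dry delay from its fresh delay.

Fresh leaves take about 40% longer on average, and very wet species take several times as long, so expect water to account for much of the variation. Model the fresh-minus-dry difference against moisture content, and use the dry mesh delays to see which species remain slow without their water.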